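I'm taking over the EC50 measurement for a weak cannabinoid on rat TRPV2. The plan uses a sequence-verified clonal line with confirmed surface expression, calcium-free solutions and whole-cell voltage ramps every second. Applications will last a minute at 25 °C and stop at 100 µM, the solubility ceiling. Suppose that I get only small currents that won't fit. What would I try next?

Missing channels would be the obvious suspect, but surface expression is already established.

With the dose capped, I'd naturally reach for something that makes the system more responsive. But amplitude and settling time are different properties, and an amplified response that's cut short still reads too low. Heat sensitization alone would put me in exactly that position: bigger currents, potentially still rising after minutes at 25 °C, and a distorted EC50 that I'd be more inclined to believe.

My next attempt should therefore combine priming with warm recording, which can make such curves measurable, though the reason isn't known. I won't assume that 2-APB can replace heat. On a fresh coverslip, I'll hold at −70 mV and run one agonist-free ramp to about 60 °C at 5 °C/s. Then I'll maintain a subthreshold 42 °C, collect the baseline for subtraction, and work upward through the concentrations, checking that each reaches a plateau.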